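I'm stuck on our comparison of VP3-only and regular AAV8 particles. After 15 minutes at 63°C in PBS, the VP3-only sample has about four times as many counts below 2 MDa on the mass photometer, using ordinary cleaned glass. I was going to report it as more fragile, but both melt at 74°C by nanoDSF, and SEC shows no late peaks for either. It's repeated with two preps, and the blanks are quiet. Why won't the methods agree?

The methods probably disagree because the mass photometer is reporting how well the capsids stick, so I wouldn't call VP3-only more fragile. Intact AAV8 binds and unbinds on bare glass, giving false low-mass events that blanks can't reveal. Above roughly 60°C, regular capsids become sticky, probably because their positively charged VP1 and VP2 N-termini emerge. VP3-only particles lack these and keep unbinding, so your fourfold difference likely reflects the regular sample losing its smear. Subtracting unheated controls won't fix this, because heating changes the background.

Check your existing movies for streaks and flickering, and plot the histograms with negative masses included. Calculate unbinding/(binding + unbinding) in mirrored capsid windows. I'd expect only the heated regular sample to approach zero, with its smear shrinking on both sides. Then measure both particle types, heated and unheated, at about 1e11 particles/mL on coated glass (0.01% poly-L-lysine for 30 seconds, rinsed and dried), with a coated blank. If the gap disappears, it was the surface. Try APTES if the coating is noisy.

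If the gap survives and appears only after heating, consider released DNA, provided the particles contain any. Genomes can escape well below the capsid melting point, and nanoDSF won't show that. Benzonase with 2 mM magnesium chloride for 30 minutes at 37°C should remove those counts.

A small amount of real protein debris is the last candidate, since counting can detect fragments too scarce for SEC. Before claiming fragility, I'd want to see fragments rise and intact capsids fall over a heating time course, confirmed by sedimentation velocity AUC at 230 and 260 nm. For now, your data support similar capsid melting stability.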